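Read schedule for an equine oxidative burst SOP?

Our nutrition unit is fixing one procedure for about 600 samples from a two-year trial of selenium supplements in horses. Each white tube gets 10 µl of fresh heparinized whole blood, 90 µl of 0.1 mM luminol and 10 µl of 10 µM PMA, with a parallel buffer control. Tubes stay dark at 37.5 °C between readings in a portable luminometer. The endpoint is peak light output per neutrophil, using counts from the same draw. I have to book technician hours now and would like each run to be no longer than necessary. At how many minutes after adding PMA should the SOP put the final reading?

The luminometer records light at the moments you choose, whereas you want the highest output the cells reach. The largest reading represents that peak only if the curve has turned over before you stop. Otherwise it mixes how strongly the cells respond with how quickly they respond, and dividing by neutrophil count cannot separate the two.

It is tempting to allow 30 minutes, because PMA activates the oxidase quickly. Your final concentration is about 0.9 µM, so too little stimulus is unlikely to be a problem. However, luminol light also depends on myeloperoxidase reaching the oxidants, while plasma and red cells consume some of those oxidants. These steps vary among species, so timing suited to human blood or isolated cells need not suit horse blood. A slow, broad rise lasting toward an hour is plausible, although nothing supplied fixes its timing.

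That uncertainty matters in this trial because selenium supports peroxide removal and could alter the shape of the curve. If one group peaks later, an early stop would make it look weaker even with identical true peaks. The window must therefore cover the slower horses and leave time to see a decline.

Other concerns have less bearing on the schedule. Hemoglobin absorbs light, but mainly changes the height of the curve. The buffer tube accounts for background, and holding tubes at 37.5 °C limits timing differences from temperature. Five-minute spacing should resolve a broad peak and lets a technician stagger several samples, so longer runs need not multiply labor proportionally.

Put the final reading at 90 minutes after PMA, reading at zero and every five minutes. I am fairly confident that this will capture the peak, but it is a judgment allowing for the risk of slow equine responses, and may be somewhat generous. Have the SOP flag any tube whose highest value is its last as not having reached a confirmed peak.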